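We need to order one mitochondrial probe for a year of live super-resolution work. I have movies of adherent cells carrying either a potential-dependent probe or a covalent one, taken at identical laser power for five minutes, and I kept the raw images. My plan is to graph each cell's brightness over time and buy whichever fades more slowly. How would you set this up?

Base the purchase on signal remaining inside mitochondria. Light damage can send a probe into the endoplasmic reticulum, so a cell may stay bright, or even brighten, while useful staining disappears.

Segment mitochondria with an automatic threshold recalculated at each time point, rejecting masks that capture reticulum. On averaged raw images, measure mean mitochondrial intensity M and background B. Graph [M(n) − B(n)]/[M(1) − B(1)] against frame n, next to your planned curve. Compare when each probe reaches 0.8 and where it ends. Give off-target fluorescence and mitochondrial widening their own scores.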